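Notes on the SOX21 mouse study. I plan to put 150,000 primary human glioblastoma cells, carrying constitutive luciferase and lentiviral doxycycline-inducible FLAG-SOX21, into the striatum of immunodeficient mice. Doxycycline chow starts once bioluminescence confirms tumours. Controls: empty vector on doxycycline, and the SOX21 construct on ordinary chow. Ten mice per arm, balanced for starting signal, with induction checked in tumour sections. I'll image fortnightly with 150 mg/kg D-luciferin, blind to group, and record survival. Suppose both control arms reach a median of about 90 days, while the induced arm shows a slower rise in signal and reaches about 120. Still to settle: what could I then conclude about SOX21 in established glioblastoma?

The first alternative explanation is doxycycline itself, which can affect mitochondrial translation and tumour growth. It would have to add about a month of survival, yet the empty-vector mice receive it and live no longer than the mice on ordinary chow. That second control also shows that carrying the uninduced construct gives no evident benefit. Because induction begins after tumours are confirmed and starting signals are balanced, poorer engraftment cannot reasonably explain the difference.

A second possibility is that SOX21 lowers light output per cell, by altering the luciferase promoter, metabolism or luciferin delivery. This could distort the size of the imaging effect, but it could not lengthen survival. Agreement between the two readouts makes a real reduction in tumour growth much the likeliest explanation.

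Provided the survival curves support the difference in medians and the sections confirm induction, the conclusion is that inducing SOX21 in established orthotopic tumours from this culture slows their growth and extends median survival by about 30 days, or one third. This supports a tumour-suppressive effect of raised SOX21 after engraftment. Since the signal still rises, the result shows delay and gives no evidence of regression. It does not establish what endogenous SOX21 does, or whether the benefit extends to other patients' tumours or an intact immune system. Staining for proliferation, apoptosis and differentiation would address the mechanism, and FLAG staining at endpoint would show whether eventual progression came from cells that had lost expression.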